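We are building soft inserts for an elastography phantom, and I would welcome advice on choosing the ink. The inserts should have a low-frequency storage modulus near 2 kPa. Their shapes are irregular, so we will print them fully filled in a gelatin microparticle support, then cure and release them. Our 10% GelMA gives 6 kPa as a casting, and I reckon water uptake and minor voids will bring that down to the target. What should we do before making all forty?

Budget for only about 0.3–0.4 kPa, and print test slabs before committing to the inserts. That figure is your cast modulus divided by 15–20. Your threefold allowance assumes a mostly intact gel, but support particles probably end up inside the ink and melt into pores, even in a fully filled design. The divisor is a rough guide drawn from thin slabs of one formulation, so your inserts could differ or be softer still.

1. Print slabs in three separate runs, writing down the pressure, and cast some of the same ink each time.
2. Remove the support and hold both sets for a day at 37 °C in the liquid the phantom will use.
3. Measure G′ on 8 mm punches between sandpaper-covered plates at 1% strain and 0.1 rad/s, with both sets at your working temperature.
4. Divide cast by printed G′ to obtain your own factor.

If the loss is confirmed, consider moulding the inserts from a more dilute ink. Changing supplier or degree of functionalization is unlikely to close so large a gap.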